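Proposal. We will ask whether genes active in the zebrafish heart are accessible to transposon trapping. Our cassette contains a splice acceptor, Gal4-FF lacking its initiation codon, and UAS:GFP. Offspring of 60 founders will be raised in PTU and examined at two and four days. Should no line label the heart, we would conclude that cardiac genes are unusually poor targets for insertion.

Review. Pigment hiding the heart is little concern, since the larvae will be kept in PTU.

My difficulty is that the argument rests on an absence, recorded by a low-gain detector that will receive little input. Such a detector can miss nearly everything, and its silence is then easily mistaken for a property of the subject.

Gal4-FF supplies the low gain. The input is small because, without an initiation codon, it is produced only at native levels, joined to the trapped protein. The combination probably leaves GFP below visibility. Evidence is confined to one backbone, but a screen this size may recover nothing in any organ, and the authors would wrongly attribute that to cardiac genes.

I recommend building the cassette with Gal4-VP16. Its reputation for harm comes from overexpression, and even very bright trap lines appear normal. If the authors prefer Gal4-FF, they should first inject both constructs, at 25 pg with 25 pg of transposase mRNA, compare identically acquired images on day three, and abandon a dimmer vector. Raising the brightest 20–30% of VP16 embryos should give about nine lines across all tissues from 60 founders, which would start a collection but still be too few to call any organ resistant.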